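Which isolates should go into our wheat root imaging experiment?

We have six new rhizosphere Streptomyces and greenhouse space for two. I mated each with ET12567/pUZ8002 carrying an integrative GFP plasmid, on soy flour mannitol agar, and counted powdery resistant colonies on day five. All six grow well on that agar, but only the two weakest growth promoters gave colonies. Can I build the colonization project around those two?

Retry your best growth promoters before choosing, because an agar can support growth yet give no exconjugants. Mate on casein starch agar and soy flour mannitol side by side, both with 10 mM MgCl₂. Add the methylating donor S17-1, which can yield over tenfold more if the recipient tolerates methylated DNA. Evidence across isolates is thin, so let your plates decide. Wait at least ten days, and restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium, since they may be real. Confirm integration by PCR, then choose by plant benefit.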